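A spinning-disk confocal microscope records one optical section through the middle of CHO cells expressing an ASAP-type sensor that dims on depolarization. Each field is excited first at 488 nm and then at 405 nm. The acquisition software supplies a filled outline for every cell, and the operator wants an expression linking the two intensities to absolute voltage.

Each filled outline collects surface fluorescence S plus any voltage-insensitive internal sensor fluorescence I, which can be negligible at 488 nm yet strong at 405 nm. After background subtraction,

R ≈ S488/(S405 + I405) = Rsurface/(1 + I405/S405).

Cells therefore read too depolarized, each according to its internal share. Sensor-free controls lack I405 and cannot cancel it.

To eliminate that term, select the peripheral ring at 488 nm, avoid internal 405 nm puncta, and read both channels there, including during calibration. Support comes from qualitative widefield observations, so examine your own sections at both wavelengths.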